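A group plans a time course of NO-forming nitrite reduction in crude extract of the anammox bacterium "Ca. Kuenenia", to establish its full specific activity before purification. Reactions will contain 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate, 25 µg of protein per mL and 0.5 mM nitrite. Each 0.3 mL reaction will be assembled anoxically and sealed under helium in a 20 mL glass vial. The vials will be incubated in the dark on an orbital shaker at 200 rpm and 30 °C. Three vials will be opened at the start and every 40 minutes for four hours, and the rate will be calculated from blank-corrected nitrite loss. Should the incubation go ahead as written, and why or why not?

We want the full specific activity, so we need to ask whether the incubation could either remove nitrite without enzyme or inactivate the enzyme as we measure it.

At pH 6.2 we are about three units above the pKa of nitrous acid, so volatilization and chemical reduction by ascorbate should be slow, and the blank covers both. Darkness protects the phenazine, and helium excludes oxygen. Ascorbate supplies 2 × 1 = 2 mM electrons for 0.5 mM nitrite, which is ample. Saturating the headspace takes about 30 mg/L × 0.02 L = 0.6 mg of our 300 mg of water, so evaporation is negligible. That large headspace also helps by drawing off inhibitory NO.

Shaking is less obviously harmless. We have only 25 µg/mL × 0.3 mL = 7.5 µg of protein per vial. Spread over a base of roughly 5 cm², the liquid has about 10 cm² of glass and gas interface. At a typical coverage of 0.2 µg/cm², those surfaces could hold 10 × 0.2 = 2 µg. Swirling would keep renewing the gas interface for four hours, risking progressive unfolding with little other protein to protect our enzyme. An enzyme-free blank would miss this, and early losses could be hidden within our first 40-minute interval.

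Do we gain anything from shaking? All our reactants are dissolved, so only NO needs to cross the surface. The average depth is 0.3 cm³ / 5 cm² = 0.06 cm, giving a diffusion time of about 0.06² / (2 × 10⁻⁵ cm²/s) = 180 seconds. NO should therefore escape from still liquid well within our sampling interval.

So we should mix gently once and incubate without shaking, keeping everything else as written. As our one precaution, we should take the rate only from the early linear portion. I expect activity at least as high and better sustained. I am fairly sure we don't need the shaker, though how much damage it would do to this particular enzyme is uncertain.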